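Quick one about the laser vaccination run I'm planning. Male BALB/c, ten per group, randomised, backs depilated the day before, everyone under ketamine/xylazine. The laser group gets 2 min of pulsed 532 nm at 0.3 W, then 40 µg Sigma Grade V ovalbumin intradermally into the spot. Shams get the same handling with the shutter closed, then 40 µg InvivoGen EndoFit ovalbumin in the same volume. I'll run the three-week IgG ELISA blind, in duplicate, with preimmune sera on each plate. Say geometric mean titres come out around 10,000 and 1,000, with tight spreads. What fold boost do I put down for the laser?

Dividing 10,000 by 1,000 gives ten, but I can only credit that to the laser if both groups received equivalent antigen. The usual sham comparison treats ovalbumin as a clean, weakly immunogenic protein that brings little adjuvant activity of its own. EndoFit is purified and tested to have very little endotoxin. Grade V is specified for protein purity and commonly carries substantial endotoxin, along with some aggregated protein. Here only the laser group gets Grade V.

I next want to know whether that difference is big enough to matter. Lots vary, but as a rough estimate, 40 µg of Grade V could deliver a few to tens of nanograms of endotoxin, possibly more. Concentrated at an intradermal site alongside the antigen, that is a plausible dose for activating dendritic cells through TLR4, and BALB/c mice respond normally to it. Because clean ovalbumin without adjuvant gives such a weak response, a severalfold rise from the preparation alone is credible, and I cannot exclude the whole tenfold. Aggregates could push in the same direction. The laser might also work better in the presence of endotoxin, so I couldn't simply subtract a contaminant effect.

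Randomisation, blinding and preimmune sera don't help me with this, because the extra antibody would be real and the antigen source tracks treatment perfectly. Tight spreads would only show that the combined difference is consistent.

So I wouldn't put down any fold boost for the laser. Those numbers would show a tenfold difference between laser plus Grade V and sham plus EndoFit, probably overstating the laser's contribution by an unknown amount. Since the run is still being planned, I'd give both groups the same lot of EndoFit and use that ratio of geometric means. If I also wanted to know whether the effect depends on the preparation, I'd run laser and sham with each ovalbumin and measure endotoxin in both lots.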